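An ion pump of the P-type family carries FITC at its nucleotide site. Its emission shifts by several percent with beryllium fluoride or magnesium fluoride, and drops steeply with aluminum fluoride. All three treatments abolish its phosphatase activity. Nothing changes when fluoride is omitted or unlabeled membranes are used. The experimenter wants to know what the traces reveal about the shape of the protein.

**1. Does the steep drop identify a separate conformation?**

No. Aluminum fluoride can quench FITC nonspecifically, burying the few percent of signal that domain movement produces. Set that trace aside, and investigate the state by structural work or radiolabeled antagonist binding.

**2. Why are the controls not reassuring?**

One lacks the complex and the other lacks the dye, while lost activity shows only that the pump is inhibited. An informative control exposes free dye and denatured labeled membranes to the whole mixture at steady pH. Any response reveals interference. Run this yourself, because the evidence for the artifact comes from the gastric pump alone.

**3. How should the other two traces be interpreted?**

Compare them with genuine E2P, made with 5 mM MgCl₂ and 5 mM phosphate. Express each as 100 × (plateau − baseline)/baseline after dilution and drift corrections. A change of matching sign and size supports an E2P-like arrangement near the dye, and an opposite change suggests a different arrangement. Neither establishes whether the luminal gate is open.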